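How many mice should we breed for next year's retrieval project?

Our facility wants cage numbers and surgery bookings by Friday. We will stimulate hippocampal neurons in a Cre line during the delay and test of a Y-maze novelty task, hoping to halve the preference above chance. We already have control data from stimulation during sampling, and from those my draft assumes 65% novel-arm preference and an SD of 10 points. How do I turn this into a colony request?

The natural first move is to put those figures into n ≈ 16 × SD²/D², which gives mice per group for 80% power at two-sided 5%. Here D = 0.5 × (control mean − 50), so you would request 29 per group.

That request depends on a baseline you may lose. Even opsin-free mice can drop to chance when light covers the delay and test, despite performing well with light during sampling. Budget on 50–55% until you know better. At 55%, you need about 256 per group. At 50%, there is nothing to halve.

On Friday, request only a pilot. The supporting evidence is narrow, and your setup may escape the problem. Cover the implants and connectors and accustom the mice to flashes outside the maze, although neither is a proven fix. Then compare tethered, opsin-free groups given no light, sampling light, or your intended schedule.

If preference clearly survives your schedule, recalculate from that group and scale up for genotype yield and surgical losses. If it does not, consider rewarded alternation, which measures somewhat different processes, before setting up breeders.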